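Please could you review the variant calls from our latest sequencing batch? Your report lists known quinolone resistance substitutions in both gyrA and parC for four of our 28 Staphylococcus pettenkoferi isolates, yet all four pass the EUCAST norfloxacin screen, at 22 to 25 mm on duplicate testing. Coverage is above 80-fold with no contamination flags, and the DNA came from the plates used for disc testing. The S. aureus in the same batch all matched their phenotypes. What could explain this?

My best bet is that the calls are real and the norfloxacin screen is missing resistance in this species. S. pettenkoferi usually gives zones in the mid-30s, so a resistant isolate can lose over 10 mm and still pass the 17 mm cutoff. The S. aureus agreement doesn't validate the screen for S. pettenkoferi.

Less likely is an annotation problem, since an S. aureus reference can make natural species differences look like resistance. Align gyrA and parC from all 28, checking codon numbering and read support. Substitutions confined to these four, especially with smaller zones, favour real resistance.

Run broth microdilution for levofloxacin, moxifloxacin and ciprofloxacin on the four plus several wild types, withholding quinolone susceptible reports meanwhile. Levofloxacin MICs above 1 mg/L mean resistance, override the screen and merit telling EUCAST. If they match the wild types, confirm the calls by Sanger sequencing before concluding that the substitutions have little effect here.

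In future, measure levofloxacin MICs for this species on passing zones below roughly 30 mm. That trigger is unvalidated, so check it by plotting your own zones against MICs.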